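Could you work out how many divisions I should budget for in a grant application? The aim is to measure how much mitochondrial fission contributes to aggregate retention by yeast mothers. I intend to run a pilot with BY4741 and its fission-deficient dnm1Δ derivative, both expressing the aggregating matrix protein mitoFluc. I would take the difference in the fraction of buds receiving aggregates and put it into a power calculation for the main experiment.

Add mitochondrial imaging and a dnm1Δ fzo1Δ strain to the pilot before calculating a sample size. In BY4741, dnm1Δ holds mitoFluc aggregates mainly in net-like mitochondria and passes them to fewer buds than wild type does. With the fusion gene FZO1 also deleted, mitochondria remain tubular and more buds inherit aggregates than in wild type. Your present calculation would buy a precise measurement of a difference that cannot, alone, tell you what fission contributes.

Build the extra strain by deleting DNM1, then FZO1, and integrating the reporter last. Record shape and aggregate position with a mitochondrial marker in all three strains. Score buds receiving any aggregate as a fraction of all buds, and also compare mothers with equal aggregate counts, because inheritance rises with number.

Calculate the sample size separately for each mutant against wild type, allowing for variation between cultures, and budget for the larger. Since the second deletion might itself impair retention, word the aim as measuring the loss of fission and fusion together, and commit to reporting both mutants.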